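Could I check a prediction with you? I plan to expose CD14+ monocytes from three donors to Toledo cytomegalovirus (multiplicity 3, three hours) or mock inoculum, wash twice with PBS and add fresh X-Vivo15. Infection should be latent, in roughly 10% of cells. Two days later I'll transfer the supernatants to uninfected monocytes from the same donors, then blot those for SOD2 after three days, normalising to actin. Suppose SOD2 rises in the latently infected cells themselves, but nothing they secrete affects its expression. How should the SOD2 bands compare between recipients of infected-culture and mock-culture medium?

The blot reports SOD2 relative to actin, averaged over all recipient cells. Under the stated assumption secreted products do nothing, so a difference would require something else in the medium to induce SOD2 or to contribute the protein directly.

The strongest candidate is leftover virus, which could infect recipients and raise their SOD2 from within. Latently infected monocytes make essentially no progeny, so this virus would come from the inoculum, either left in the wash fluid or released from cell surfaces. As a rough estimate, two washes might leave 1% or less free to transfer, and two days at 37 °C would reduce its infectivity further. The effective multiplicity would then be below about 0.03. Since a multiplicity of 3 gives only 10% latent infection, roughly 0.1% of recipients or fewer would become infected. Even tenfold induction in those cells would raise the whole band by only about 1%. A visible change of 20–30% would need tens of times more carryover. Noninfectious particles could stimulate innate receptors, but the same washing leaves them at a small fraction of the original dose.

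SOD2 released by dying cells could also travel with the medium. However, it is a mitochondrial protein that would be greatly diluted, and recipients would retain very little compared with their own supply. Clearing the supernatant by centrifugation removes detached cells and large debris, so this is also an unlikely source of a difference.

The SOD2 bands should therefore be about equally intense in the two recipient groups, giving an actin-normalised ratio near one for each donor. Baseline expression may differ between donors, but the rise in the originally infected cells should not carry over to the recipients.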